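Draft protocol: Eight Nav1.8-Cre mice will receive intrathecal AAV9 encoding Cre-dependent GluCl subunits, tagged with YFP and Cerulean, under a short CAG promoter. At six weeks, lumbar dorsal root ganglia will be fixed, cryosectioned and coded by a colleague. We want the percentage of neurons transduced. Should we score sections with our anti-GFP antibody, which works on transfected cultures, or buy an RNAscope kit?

Comments: Observer bias is the usual objection to such counts, but the coded slides take care of it.

My concern is that the antibody count requires each cell to hold enough protein to stand out from its neighbours. Where a label is scarce, positive and negative cells overlap in brightness, and the percentage follows wherever the cutoff is put.

Here the label is fused to a membrane channel, which probably accumulates less than soluble GFP. After intrathecal delivery it can be too faint to score even with antibodies, although it is visible in culture. You would probably understate transduction and might reject a useful vector. The evidence is qualitative, so there is no correction factor. Choose RNAscope, which does not depend on protein abundance.

1. Before culling, obtain control probes and an eGFP probe, confirming that it matches your tags.
2. Give Cre-negative littermates the same viruses to measure leak.
3. Cut sections RNase-free, pretreat with peroxide and protease, and hybridise for two hours at 40°C, running both control probes on matching sections.
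4. Amplify, develop and costain for neurons.
5. At fixed imaging settings, call neurons positive above the negative-probe mean plus two standard deviations.
6. Score about 300 or more per mouse, and report the fraction containing mRNA for either subunit.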